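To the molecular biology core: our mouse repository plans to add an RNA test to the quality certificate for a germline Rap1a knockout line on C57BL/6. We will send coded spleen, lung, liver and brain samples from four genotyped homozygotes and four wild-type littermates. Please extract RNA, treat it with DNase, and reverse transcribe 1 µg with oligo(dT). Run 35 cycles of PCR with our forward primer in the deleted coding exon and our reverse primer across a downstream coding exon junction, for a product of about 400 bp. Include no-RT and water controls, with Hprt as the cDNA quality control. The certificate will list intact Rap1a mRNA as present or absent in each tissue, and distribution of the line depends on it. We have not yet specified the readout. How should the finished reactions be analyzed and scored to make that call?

With the forward primer in the deleted exon, a shortened transcript from the targeted allele should not amplify, so I am not worried about residual knockout RNA. Genomic DNA and reagent contamination are covered by the DNase, no-RT and water controls, and Hprt will expose a failed cDNA preparation. The natural readout would be an agarose gel scored for a 400 bp band.

However, a band tells me only that something of that length amplified. Rap1b has a closely related coding sequence and is expressed in these tissues, and 35 cycles can turn weak mispriming into a convincing product. Well-placed primer mismatches might exclude it, but I also have to consider processed copies of Rap1a elsewhere in the mouse genome. Such retrocopies have their exons already joined, so they can carry both of your primer sites at the same spacing, and your deletion would leave them untouched. If one is transcribed and polyadenylated, its RNA will survive DNase, prime with oligo(dT) and give the expected band while every control behaves perfectly.

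I cannot tell whether your primers will do this, but the risk is real enough to matter. A true knockout could fail certification, perhaps in only one tissue. Even a wild-type band could come partly from another locus. Melt curves may not separate such similar products, whereas 400 bases of sequence should, provided the region contains distinguishing positions. I would establish those beforehand by aligning the amplicon against the C57BL/6 genome, and move a primer if there are none.

I would therefore run the reactions on a gel, then Sanger sequence every band near 400 bp in both directions before decoding the samples. Score intact Rap1a mRNA as present only when the product carries the bases specific to the true locus. Score it as absent, within the assay's sensitivity, when there is no band or the product belongs wholly to another locus, provided the controls pass and wild-type samples of that tissue yield authentic Rap1a. Mixed traces that cannot be assigned should remain uncalled.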